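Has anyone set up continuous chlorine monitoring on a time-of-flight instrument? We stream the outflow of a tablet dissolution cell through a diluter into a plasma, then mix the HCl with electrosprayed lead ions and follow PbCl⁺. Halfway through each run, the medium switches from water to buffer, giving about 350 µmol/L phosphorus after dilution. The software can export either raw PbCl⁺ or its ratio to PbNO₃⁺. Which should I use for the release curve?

**Best answer:** Export raw PbCl⁺, subtract blanks, and calibrate each half with standards in its own medium. The ratio would create a false upward step, because phosphorus cuts the reagent signal about three times as much as the chlorine signal.

Lead prefers chloride, a gas-phase trait you can anticipate from aqueous formation constants, so the PbH₂PO₄⁺ produced after the switch probably keeps ionizing HCl. That reaction has not been shown directly, and tablet ingredients could behave differently, so check recovery of a known addition on both sides of the switch.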